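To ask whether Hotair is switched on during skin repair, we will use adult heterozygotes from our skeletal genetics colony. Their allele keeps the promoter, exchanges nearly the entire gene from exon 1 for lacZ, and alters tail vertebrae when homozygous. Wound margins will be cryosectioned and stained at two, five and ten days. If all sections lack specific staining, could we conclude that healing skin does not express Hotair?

Review: This inference draws a negative from a proxy whose only credential is that it disrupts the gene. Silence is informative only if the proxy is able to respond, and the disruption itself may have removed that ability along with the gene's internal sequence. Here the proxy is lacZ, and the vertebral phenotype says nothing about whether it can be expressed. Your sections could look the same with or without induction, and you might abandon a real wound response.

There is specific reason for doubt. In embryos, a near-complete Hotair replacement beginning in exon 1 fails to report even where the RNA is normally present, while an exon 2 replacement follows it faithfully. Elements in the first exon or intron may account for the difference, but that has not been tested. Failure in adult wounds is a suspicion, though strong enough to make a blank uninterpretable.

Please base the conclusion on endogenous RNA. Perform in situ hybridization on wild-type wounds at all three times, with embryonic tail bud as a positive control. If wounds contain the RNA while your heterozygotes stay blank and a proven lacZ line stains, suspect the allele. Should you still want a reporter, use an exon 2 allele and validate it in wounded skin first.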